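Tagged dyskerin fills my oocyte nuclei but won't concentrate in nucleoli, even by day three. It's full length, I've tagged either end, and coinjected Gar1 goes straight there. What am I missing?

Most likely your construct is fine and the oocyte is the problem. Its nucleoli are already assembled, and dyskerin is a stable H/ACA core subunit that needs SHQ1, NAF1, NOP10, NHP2 and a new guide RNA to get in. Gar1 can probably exchange onto existing particles while dyskerin's sites stay filled, so more mRNA is unlikely to help.

Switch to embryos, where dividing cells keep building nucleoli and tagged dyskerin does accumulate. Try 100 to 500 pg of the same mRNA at the one- or two-cell stage, with Gar1 as your control. Image about a day later, after gastrulation, and titrate to the lowest clear dose.

If it fails there too, the fusion may be clipped or defective. Free GFP enters nuclei readily, so blot for the tag and sequence the plasmid. If it's intact, try a small HA tag, since a bulky tag could interfere at either end. Cultured cells, where assembly is brisk, are another good test.

If you must use oocytes, there are two longer shots:

1. Free protein may be masking a small bound pool. Isolate a nucleus in oocyte Ringer's and let soluble protein escape for 20 minutes. If the nucleoli stay fluorescent, inject five to twenty times less mRNA.
2. Encourage new assembly. Coinject NOP10 and NHP2 mRNAs, with and without a transcribed H/ACA snoRNA such as U17 injected into the nucleus. Younger, stage III to IV oocytes are also worth trying, since they make ribosomes more actively.

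If you only need to mark H/ACA particles, use your Gar1 or an antibody to endogenous dyskerin.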